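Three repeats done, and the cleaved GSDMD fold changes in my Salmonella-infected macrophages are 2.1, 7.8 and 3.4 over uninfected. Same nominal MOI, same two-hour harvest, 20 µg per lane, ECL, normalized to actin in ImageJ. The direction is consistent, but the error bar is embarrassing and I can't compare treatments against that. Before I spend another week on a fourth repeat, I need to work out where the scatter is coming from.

My best bet is the denominator. Uninfected macrophages have almost no cleaved GSDMD, so you are dividing by something close to background. An infected signal of 1,000 gives 2-fold or 8-fold depending on whether the control reads 500 or 125.

You can check this today with your existing images. Using unsaturated exposures and the same local background subtraction, calculate cleaved GSDMD as a fraction of cleaved plus full-length in each infected lane, provided your antibody sees both. If those values agree and the 7.8 came from the faintest control, you have your explanation. Otherwise, rerun leftover lysates from all three repeats on one gel. Scatter that disappears came from blotting, while scatter that persists came from the cultures or harvest.

The other likely contributors are these:

- Actin is often saturated at 20 µg with ECL. Run a twofold dilution series to find the linear range, and normalize to a total protein stain.
- The infections may differ despite the same nominal MOI. Rapid pyroptosis depends on SPI-1 and flagellin expression, so fix the subculture time and harvest OD, spin the bacteria onto the cells, and plate each inoculum. Keep macrophage density and priming constant too.
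- Dying cells detach and release fragment into the medium, so washing discards a variable share of your signal. Infect in low-serum or serum-free medium, TCA-precipitate the supernatant, and combine it with the lysate, loading equal fractions of each well.

For treatment comparisons, put an infected vehicle control on every blot and use that as your reference, keeping uninfected cells as a negative control. Analyze log-transformed signals with experiment as a blocking factor, and plot the paired points. Treatment effects can be consistent even when the overall response varies between days.

I'd hold off on the fourth repeat until you've reanalyzed these three. If the blots remain too noisy, use LDH release or PI uptake for the quantitative comparison and the blot to confirm cleavage.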